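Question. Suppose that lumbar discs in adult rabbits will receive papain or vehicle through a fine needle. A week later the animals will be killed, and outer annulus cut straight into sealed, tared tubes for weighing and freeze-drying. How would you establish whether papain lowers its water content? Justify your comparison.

Model answer. The effect will be read against a control, and a control that drifts during an experiment can make an unchanged sample look altered. This can happen in disc culture, where control outer annulus may swell and make papain-treated tissue seem dry. Laboratories differ on this, so cultures need checking against day 0 discs from the same animals.

That swelling, however, requires an isolated disc with a bath to draw water from. These discs remain in the living spine until sampling and are never immersed, so vehicle is the right reference. Randomize the treatments, weigh promptly and dry to constant mass. Calculate water (%) as 100 × (wet − dry)/wet, and report papain minus vehicle with a confidence interval, accounting for animal.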